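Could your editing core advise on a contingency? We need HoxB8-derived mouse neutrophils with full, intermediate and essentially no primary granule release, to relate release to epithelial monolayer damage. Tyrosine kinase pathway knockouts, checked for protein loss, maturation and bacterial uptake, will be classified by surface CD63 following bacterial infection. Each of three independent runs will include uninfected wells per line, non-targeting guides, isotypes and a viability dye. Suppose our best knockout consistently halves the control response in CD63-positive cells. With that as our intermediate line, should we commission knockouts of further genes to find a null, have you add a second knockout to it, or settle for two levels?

Half as many CD63-positive cells, across three runs, would be a convincing phenotype. The protein checks exclude an incomplete knockout, the maturation and uptake checks exclude cells that are immature or never engage bacteria, and the uninfected wells, isotypes and viability dye cover the main staining artefacts. Kinase redundancy could explain the remaining half, which makes a second knockout tempting.

But all three options assume that half the CD63 response means half the release, and I can't get that from these controls. The percentage positive counts cells that cross a staining threshold, whereas the epithelium experiences the quantity of enzyme delivered outside them. A cell that fuses a few granules can pass the same gate as one that empties most of its store. CD63 also resides in late endosomal and lysosomal membranes, so trafficking during infection could bring it to the surface with little primary granule cargo escaping. That would be specific, infection-dependent staining on live cells, and it would pass every listed control.

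The supposed intermediate could therefore already be the null, in which case further editing would spend months chasing a CD63 floor unrelated to secretion. It could also release nearly normal amounts. Fluorescence intensity would add information, but it still reports the same membrane marker. Measuring cargo takes only supernatant from infections already planned.

I would commission nothing until you have measured extracellular myeloperoxidase protein across the existing lines, as a fraction of each line's total content and relative to its uninfected wells, at a time point when viability is still high. If the best knockout releases essentially nothing above baseline, make it your null and look among the weaker knockouts for the intermediate. If its release is partial, keep it as the intermediate and have us add a second knockout aimed at the fusion machinery, such as Munc13-4. If release is nearly normal, it fills neither role, and we should target that machinery in the parental line instead.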